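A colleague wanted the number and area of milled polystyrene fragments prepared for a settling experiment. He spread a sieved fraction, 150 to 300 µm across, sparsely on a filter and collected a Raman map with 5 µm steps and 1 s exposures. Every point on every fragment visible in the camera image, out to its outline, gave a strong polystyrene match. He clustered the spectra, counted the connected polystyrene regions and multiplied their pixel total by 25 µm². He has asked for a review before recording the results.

Raman spectra generally weaken towards the edge of a particle. When a short exposure leaves them too faint to classify, a map loses borders, breaks single fragments into pieces and overlooks others entirely. Area suffers most. Under those conditions, it is better to measure shapes on a validated photograph and identify each object from a longer acquisition near its middle.

The deciding observation here is that every visible fragment gave strong matches all the way to its outline. No weak border was discarded, no internal gap could divide a fragment, and no visible piece went unrecognised. The mechanism that makes quick maps read low is therefore absent.

His calculation is appropriate. The sparse deposit lets each connected region stand for one fragment, and a 5 µm step gives 25 µm² per pixel. He should record the count and area as calculated.

How well mapping performs differs from one laboratory to another, so he should repeat his comparison with the camera image if he changes the material or instrument. This batch needs no further measurements.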